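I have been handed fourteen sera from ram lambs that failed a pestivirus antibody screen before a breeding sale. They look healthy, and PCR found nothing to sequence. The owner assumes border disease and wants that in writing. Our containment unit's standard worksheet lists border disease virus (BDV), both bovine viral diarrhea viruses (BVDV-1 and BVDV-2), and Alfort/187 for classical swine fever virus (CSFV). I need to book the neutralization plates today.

Most people would run the worksheet as printed and name whichever virus wins fourfold. But what would that show if these lambs had met a CSFV-related ovine pestivirus? Alfort/187 is genotype 1, which such sera generally neutralize less well than BDV. Their strong reaction is with genotype 2. I would probably certify border disease, with no high CSFV titer to make me look again.

So Diepholz and Catalonia01, both genotype 2, go on today's booking. Another genotype 1 strain would gain me nothing. I will also add a second, local BDV and request the ovine virus.

Once everything is titrated side by side to endpoint, I will keep each species' best titer and divide first place by second, wanting at least four and agreement among lambs. The owner gets "probable BDV" only if BDV beats genotype 2 too. If genotype 2 stands fourfold or more above BDV and BVDV, I call the veterinary authority to exclude swine fever. That pattern's specificity is unmeasured, so I will request placentas for sequencing next lambing.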